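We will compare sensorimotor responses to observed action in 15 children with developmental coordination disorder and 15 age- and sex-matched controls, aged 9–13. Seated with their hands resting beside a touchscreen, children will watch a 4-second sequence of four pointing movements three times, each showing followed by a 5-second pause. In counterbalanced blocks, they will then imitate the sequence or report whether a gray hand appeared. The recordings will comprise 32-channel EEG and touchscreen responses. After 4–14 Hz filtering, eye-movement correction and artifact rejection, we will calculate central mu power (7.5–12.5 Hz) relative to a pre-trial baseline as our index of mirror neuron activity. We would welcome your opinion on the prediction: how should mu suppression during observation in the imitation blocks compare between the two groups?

Your signal begins as synchronized activity in sensorimotor cortex, which loses power when a child maps a watched movement onto a motor plan. Watching in order to imitate should engage this strongly. Children with developmental coordination disorder tend to have difficulty with imitation and motor imagery, so there is reason to expect less engagement at the source.

Real movement also suppresses mu, and small rehearsal movements could escape both the touchscreen and artifact rejection. To erase the group difference, though, they would have to occur in a substantial share of trials and mainly in the affected children. With hands resting and responses deferred, that seems unlikely, and video of the hands would show it.

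On its way to the scalp, mu mixes with occipital alpha, which responds to visual attention and passes through the same filter. Poorer attention could therefore resemble weaker motor engagement. Some contribution is likely, but both groups see the same stimuli, and your gray-hand blocks also require watching. A difference that is strongest centrally and larger during imitation blocks would be hard to attribute to general visual attention alone.

Filtering preserves your band, while leaving out beta activity, and eye correction should remove little central mu. The remaining step is division by baseline. If children are already fidgeting or preparing then, some suppression disappears into the reference. This would need a systematic group difference in baseline state, which nothing here particularly suggests and which you can check against absolute baseline power.

I would expect mu power to fall during observation in both groups, with weaker suppression in the children with developmental coordination disorder, meaning power stays closer to baseline. Expect overlap between individuals, and analyze the showings separately from the pauses. That result would support reduced sensorimotor engagement during observation for imitation, consistent with a mirror-system account, although mu is not specific to mirror neurons.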